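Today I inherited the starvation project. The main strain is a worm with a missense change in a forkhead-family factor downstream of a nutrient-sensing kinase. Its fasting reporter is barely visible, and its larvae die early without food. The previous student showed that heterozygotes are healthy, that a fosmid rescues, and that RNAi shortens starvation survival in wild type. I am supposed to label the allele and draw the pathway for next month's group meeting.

My first impulse is to write "loss of function" and draw an activating arrow. But suppose this factor represses until the kinase flips it, and the mutant cannot flip. A good copy might outcompete it, which would explain the heterozygotes and the fosmid. RNAi larvae would still die early for lack of induction. Nothing in the folder separates the two explanations.

What nobody has done is take the protein away from the mutant. I will start there, with both strains on RNAi and empty vector, scoring glow and survival separately. A brighter mutant would mean that its protein does the damage. An unchanged one tells me nothing unless I confirm knockdown.

I also need two independent nulls. If the homozygous mutant and mutant-over-null are both worse than the homozygous null, simple loss is out. If the allele is never worse and good knockdown does not revert it, my first label holds.

The arrow has to come from the nulls, so I will measure several native targets in fed and fasted animals. Normal fed levels would not exclude repression, which resting signaling might already relieve. For that I need to see whether the null lifts basal expression in a kinase null. Meanwhile my slide will say "recessive missense allele."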